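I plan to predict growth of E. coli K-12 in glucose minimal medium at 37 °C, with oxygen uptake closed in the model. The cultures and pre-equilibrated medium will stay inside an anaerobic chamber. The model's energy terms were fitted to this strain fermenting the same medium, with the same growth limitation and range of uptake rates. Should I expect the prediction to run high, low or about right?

Most people would worry about air entering during sampling, but your cultures never leave the chamber.

The subtler issue is inherited numbers, which can mislead outside their source conditions. For unknown reasons, brightness measured on purified StayGold proteins overstates their signal in zebrafish embryos. In metabolic models, aerobic ATP maintenance, about 70 mmol/gDW/h in fast growth, can make fermenting cells look too slow, since their total is nearer 20 and changes little between moderate and fast growth. Laboratories disagree about this, so anyone inheriting an aerobic fit should check it.

That error needs an aerobic fit to carry over, and your model has none. Its maintenance already describes the fermentation you will run. Keep both terms, enter your glucose uptake, maximise growth, and expect agreement within the fit's ordinary uncertainty.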